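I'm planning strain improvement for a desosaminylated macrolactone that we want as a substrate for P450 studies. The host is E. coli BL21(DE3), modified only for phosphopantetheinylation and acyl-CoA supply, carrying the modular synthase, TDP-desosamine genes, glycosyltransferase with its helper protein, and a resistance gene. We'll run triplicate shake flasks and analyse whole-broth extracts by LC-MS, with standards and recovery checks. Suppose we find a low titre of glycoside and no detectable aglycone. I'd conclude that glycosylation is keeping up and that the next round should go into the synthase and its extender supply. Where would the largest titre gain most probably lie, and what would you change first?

Reading a missing intermediate as evidence of a fast downstream step assumes that the intermediate would otherwise accumulate. Whole-broth extraction and recovery checks largely exclude aglycone hiding in the cells or disappearing during workup. They don't exclude slow loss in living cultures, and they say nothing about spare glycosylation capacity. A weak synthase and an almost equally weak sugar supply could give exactly this result.

So I wonder how well each half survives transfer from an actinomycete. The synthase has been given phosphopantetheinylation and acyl-CoA supply, although no editing thioesterase is listed. The transferase has its helper, and the resistance gene makes product toxicity a small concern. The sugar pathway, however, has received no help from the host.

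Desosamine is made from TDP-4-keto-6-deoxyglucose, which E. coli also uses for its own surface sugars. RmlC directs it towards rhamnose, and WecE directs it towards enterobacterial common antigen. BL21 lacks a complete O antigen, but that doesn't mean its precursor enzymes are gone. The imported enzymes therefore compete with native ones for a small pool, and extra synthase output could soon become unglycosylated macrolactone.

I expect the largest gain to lie in TDP-desosamine supply, with only moderate confidence, because the missing aglycone does suggest that synthase output will need attention too. My one precaution would be to feed aglycone to the induced strain and follow both compounds. Rapid, near-complete conversion of a substantial dose would overturn my reading and send me to the synthase, starting with an editing thioesterase. Otherwise, I would first delete the competing sugar branches, beginning with rmlC and wecE, before investing in more extender supply.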